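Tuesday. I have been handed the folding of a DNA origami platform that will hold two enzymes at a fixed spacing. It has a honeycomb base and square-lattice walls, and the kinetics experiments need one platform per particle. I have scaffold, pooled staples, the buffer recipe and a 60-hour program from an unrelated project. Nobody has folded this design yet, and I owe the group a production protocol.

I am tempted to keep the 60 hours as insurance, but that has a cost. Complex origami can finish in 1–4 hours, and finished particles left warm seem to associate. Here that would put enzymes from different platforms together. What I need to know is where folding happens and how long it takes.

I cannot infer that from complexity. Square-lattice struts can fold above 60 °C, while a mixed lattice might fold in the fifties. A borrowed 65 to 58 °C program could miss mine entirely, so I will measure.

First, I will load the ordinary mixture, with 10 nM scaffold and 100 nM staples, into the temperature-controlled fluorometer. Excitation and detection both go to 350 nm, corrected for any monochromator offset. Loose staples scatter little, whereas folding roughly doubles the scaffold's mass, so assembly should be obvious.

Second, I will denature at 67 °C and cool in 1 °C steps, recording for about 30 minutes each. High readings at the start may just be bubbles.

Third, I will mark the steps with large rises. Only slow cooling will do, since melting occurs at higher temperatures and fast cooling pushes the apparent window down.

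Fourth, I will match each dwell to its plateau time, allowing 10–30 minutes for quick steps and about an hour where the trace is still rising.

Fifth, I will program 15 minutes at 67 °C, the marked steps, and a quick drop to 4 °C. Leaving off the slow tail is the change that should matter most.

Finally, scattering cannot tell monomers from clumps, so I will examine the leading band, slower bands and wells on agarose, then image extracted monomers. Incomplete platforms would send me back to the window and its dwells. Abundant multimers would mean cutting warm time below it. Support for short programs is qualitative and comes from few designs, so these checks will decide whether mine needs longer.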